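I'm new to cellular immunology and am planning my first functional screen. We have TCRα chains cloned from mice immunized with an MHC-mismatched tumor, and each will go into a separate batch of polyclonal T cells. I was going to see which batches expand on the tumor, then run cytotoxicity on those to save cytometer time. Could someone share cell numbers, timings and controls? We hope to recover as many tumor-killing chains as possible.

Add a parallel screen on splenocytes that share the tumor's MHC haplotype, and send chains that pass either screen to the cytotoxicity test. Killing can occur without detectable expansion, so your current plan might cost you something like half of the chains you want. Weak costimulation by tumor cells is one plausible reason.

**Prepare the spleen plates.** Incubate tumor-matched splenocytes and responder-strain control splenocytes in 25 µg/mL mitomycin C at 37°C for 45 minutes. Wash three times, then seed round-bottom wells with 300,000 splenocytes and 100,000 T cells.

**Prepare the tumor plates.** Incubate the allogeneic tumor and a syngeneic control line in 50 µg/mL for 60 minutes. Wash, then seed flat-bottom wells with 50,000 tumor cells and 100,000 T cells. Also plate T cells by themselves.

**Measure expansion.** Grow 200 µL triplicates for 72 hours and develop them with a tetrazolium reagent. Repeat the experiment independently.

**Score the plates separately.** Using ANOVA with Tukey's correction, require the allogeneic signal to beat that batch's syngeneic and T-cell-only signals. It must also beat the allogeneic signals from untransduced and vector-only batches.

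**Pool the two hit lists.** Insisting on agreement would discard real killers, since each stimulator can find chains that the other misses.

**Confirm by cytotoxicity.** Culture two T cells per untreated fluorescent tumor cell for 24 hours, then add propidium iodide. Your score is dead fluorescent targets over all fluorescent targets. A final hit must significantly outperform control T cells while sparing the syngeneic line. This removes chains that recognize something found only on splenocytes.

Evidence for the expected loss is limited, so list each chain's two expansion results beside its killing result. Killers found only with splenocytes show what your original plan would have missed. Include some chains that failed both screens, or all if your panel is small. The benefit may shrink if your tumor costimulates well or your readout is more sensitive, and any tumor-specific antigen must be supplied to the splenocytes.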